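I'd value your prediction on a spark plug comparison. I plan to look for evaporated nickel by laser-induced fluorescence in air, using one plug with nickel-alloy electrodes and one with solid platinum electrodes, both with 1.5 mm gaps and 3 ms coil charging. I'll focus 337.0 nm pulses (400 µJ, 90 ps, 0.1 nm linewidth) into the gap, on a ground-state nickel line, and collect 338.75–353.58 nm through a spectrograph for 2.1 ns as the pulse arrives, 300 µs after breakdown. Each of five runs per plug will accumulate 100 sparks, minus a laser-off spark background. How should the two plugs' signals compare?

The nickel-alloy plug should give clear nickel lines, notably around 339–352 nm, while the platinum plug stays near baseline.

Laser-off subtraction removes the spark's glow, so could something else induced by the laser fill that window? Elastic scatter stays at 337.0 nm, 1.75 nm below its edge, and any leakage would form a sloping background with either plug. Molecular nitrogen has a band at 337.1 nm, but absorption requires an excited state, and the pumped level emits mainly at 337 and 358 nm and beyond, outside your window. Both plugs spark in the same air anyway. Neither source would mimic several sharp nickel lines, so I expect a strong contrast in all five runs.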